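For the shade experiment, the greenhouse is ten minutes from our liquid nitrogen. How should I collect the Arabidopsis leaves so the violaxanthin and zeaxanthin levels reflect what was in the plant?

Take the nitrogen to the plants and freeze the leaves where they grow. Violaxanthin converts to zeaxanthin within minutes in brighter light, and the reverse starts on shading, so a ten-minute walk, even on ice, could blur your treatment difference.

A liter or two in a vented transport dewar is usually enough, or use a charged dry shipper. Label foil packets beforehand, then snip each leaf, wrap it and plunge it within about five seconds. Avoid leaning over the plants, and harvest shaded ones with the cloth still in place. If nitrogen can't travel, press the packets between two metal blocks chilled in dry ice.

Take fully expanded, unobstructed leaves of similar age, about 50 to 100 mg from each of five or six plants per treatment. Sample in a fixed window around midday, alternate between treatments and note the light at leaf height, since passing clouds matter too. Skip weighing before freezing. The de-epoxidation state, (Z + 0.5A)/(V + A + Z), where A is antheraxanthin, needs no weight, and you can express the pool per chlorophyll.

Store at −80 °C, grind frozen and add cold acetone in dim light before the powder thaws. A pinch of sodium bicarbonate helps, because acid rearranges violaxanthin and makes it read low.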